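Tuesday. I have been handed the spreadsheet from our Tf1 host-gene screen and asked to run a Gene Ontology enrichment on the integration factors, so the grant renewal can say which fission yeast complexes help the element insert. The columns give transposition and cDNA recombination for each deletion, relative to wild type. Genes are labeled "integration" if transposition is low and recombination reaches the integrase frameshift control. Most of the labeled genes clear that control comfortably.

My enrichment can only be as good as those labels, and it bothers me that most genes beat a control with no integration. The frameshift removes integrase, which helps cDNA recombine even without catalysis. Our deletions still encode it. A pure integration defect should therefore sit near two-thirds of wild type, and anything down at the frameshift's 45% or so is missing a third of that. I could end up presenting nuclear transport as an integration pathway.

I need several active-site mutants, verified as stable and integration-dead, run in liquid culture with wild type, the frameshift and the candidates. Their mean relative frequency of recombinants per viable cell will be B. I shouldn't simply borrow 0.67, since few alleles stand behind it.

Then I'll divide each deletion's value by B and relabel, using a cutoff just below one that reflects our scatter. I'll drop strains with Gag or integrase down at least twofold and request cDNA blots. Only then will I run the enrichment, checking that it survives small cutoff changes. The grant should say "late-step candidates."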